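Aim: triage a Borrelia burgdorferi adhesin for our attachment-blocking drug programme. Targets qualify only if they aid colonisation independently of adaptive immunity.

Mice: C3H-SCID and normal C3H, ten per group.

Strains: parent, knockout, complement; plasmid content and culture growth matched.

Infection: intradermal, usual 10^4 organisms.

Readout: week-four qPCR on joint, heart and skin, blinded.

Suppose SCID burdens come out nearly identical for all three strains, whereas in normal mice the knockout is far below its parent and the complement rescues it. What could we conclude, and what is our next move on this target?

A knockout that falls far below its parent in normal mice, and is rescued by complementation, has a real defect attributable to the gene. Matched plasmid content excludes the familiar problem of losing an infectivity plasmid, matched culture growth argues against general sickness, and blinding limits reader bias. With equal SCID burdens, it is tempting to conclude that the adhesin only helps the organism withstand adaptive immunity and so fails your criterion.

However, an adhesin that does aid colonisation independently could give exactly this pattern. An inoculum of 10^4 is well above what a virulent strain needs to infect. Even if the knockout established itself a hundred times less efficiently, enough organisms might get through, and without antibodies to restrain them they would have four weeks to multiply and reach the same tissue ceiling as the parent. In normal mice, that same slow start would let the developing immune response catch them at low numbers. Ten mice per group and three tissues make the endpoint more precise, but cannot recover an early difference that has since disappeared.

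A deficit in SCID mice would have been easier to read, because a complemented defect that survives such permissive conditions cannot require B or T cells. Equality shows only that the adhesin is dispensable for reaching week-four burdens at this dose when adaptive immunity is absent. It leaves both immune evasion and a masked colonisation role open, and those lead to opposite decisions for your programme.

Keep the target on hold and run one further SCID experiment with all three strains, titrating the inoculum from about ten to 10^4 organisms and sampling early, at around two weeks. Score the fraction infected and the burdens in distant tissues. If the knockout needs a clearly higher dose or reaches those tissues in lower numbers, and the complement restores it, the adhesin qualifies. If it matches the parent even at limiting doses and before burdens plateau, drop it from the attachment-blocking programme.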